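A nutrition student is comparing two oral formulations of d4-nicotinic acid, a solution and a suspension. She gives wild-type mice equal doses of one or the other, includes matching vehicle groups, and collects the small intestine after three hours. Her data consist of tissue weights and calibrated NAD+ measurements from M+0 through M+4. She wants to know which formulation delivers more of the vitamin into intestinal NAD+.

**1. Under what conditions would labeled NAD+ badly understate the vitamin's contribution?**

This can occur when NAD synthetase is blocked and nicotinic acid riboside builds up in tissue rich in BST1. That enzyme substitutes endogenous nicotinamide for the labeled base, so the NAD+ made downstream carries no deuterium.

**2. Does her experiment meet those conditions?**

It does not, because her mice are wild types and nothing inhibits their synthetase. Nicotinic acid can follow the Preiss–Handler pathway to completion with its ring in place. Label incorporation should capture the main response, and the ordinary tracer analysis answers her question.

**3. How should she compare the formulations?**

She should correct for natural isotope abundance, sum M+1 through M+4 for each mouse, and divide by tissue weight. Most label should appear at M+3 because one deuterium is lost during redox cycling. After subtracting the matching vehicle background, she calculates mean(solution) − mean(suspension) with a confidence interval. An interval wholly above zero favors the solution, one wholly below favors the suspension, and one spanning zero leaves the choice open.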